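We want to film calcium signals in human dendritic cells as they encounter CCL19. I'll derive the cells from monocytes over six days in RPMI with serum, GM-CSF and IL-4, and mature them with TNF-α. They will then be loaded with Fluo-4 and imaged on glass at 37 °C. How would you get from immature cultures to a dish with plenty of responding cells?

Your measurement relies on a receptor that appears during the second of two culture stages, so the handover between them matters. Unless it is deliberately ended, signalling from the first stage continues, and can dampen the very genes that the second should turn on.

The receptor you need is CCR7, and IL-4 is known to suppress its induction by TNF-α. Leave IL-4 in, and you can expect a half to a third as much on the surface, along with poorer chemotaxis. Under the microscope that would probably mean fewer or weaker responses, which you might spend weeks attributing to dye loading.

Build the protocol around getting rid of IL-4 on day six. Collect the whole culture, taking care to keep the floating cells, and centrifuge it. Pour off the spent medium and wash the pellet two or three times in a large volume of RPMI with no cytokines. Don't settle for a partial exchange, because a residue of 1 ng/mL is still inhibitory.

Then culture the cells for 48 hours in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. They stay viable and keep their dendritic identity over that time without IL-4. Before loading the dye, confirm maturation by staining an aliquot for CCR7 and CD25 as well as CD83.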